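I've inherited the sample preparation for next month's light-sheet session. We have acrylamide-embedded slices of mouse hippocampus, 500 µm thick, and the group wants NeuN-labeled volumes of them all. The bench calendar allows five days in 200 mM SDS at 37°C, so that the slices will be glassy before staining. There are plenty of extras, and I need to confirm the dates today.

Rushing ahead could give me transparent slices whose centers seem short of neurons. Labeling in this bath peaks at one to two days and gets shallower by three, probably from epitope damage, whatever the microscope. I'll clear extras for one, two and three days, stain for 20 hours and image them identically. For each plane, I'll subtract mean background from mean labeled intensity, then pick the duration that stays above half its maximum deepest while remaining bright. Other labs report mixed results, so I'll check the center of a fully stained slice too.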